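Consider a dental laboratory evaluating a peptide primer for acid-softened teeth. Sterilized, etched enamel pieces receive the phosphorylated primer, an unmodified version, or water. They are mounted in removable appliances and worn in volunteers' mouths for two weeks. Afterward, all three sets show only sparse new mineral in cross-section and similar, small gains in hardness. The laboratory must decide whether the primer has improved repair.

Before accepting a negative result, ask whether the growth conditions could have hidden a positive one. This can happen in highly supersaturated calcium phosphate buffers, which may cover treated and untreated enamel with the same disordered deposit, probably by spontaneous precipitation. A coating that fails in such a bath deserves roughly six days in a slower medium before it is abandoned.

Here the pieces spent two weeks in the mouth. Natural saliva deposits mineral slowly, and the sections show no crust that could conceal guided growth. Repeating the work in artificial saliva is unnecessary, and the standard analysis applies.

For each piece, calculate hardness recovery as (treated − etched)/(sound − etched). Average by treatment within each volunteer, then estimate the difference between the primer and each control with a confidence interval. Read these differences alongside the cross-sections. With similar recovery and no aligned layer, the laboratory should report that the primer showed no benefit under these conditions, using the intervals to state how large an effect could have been missed.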